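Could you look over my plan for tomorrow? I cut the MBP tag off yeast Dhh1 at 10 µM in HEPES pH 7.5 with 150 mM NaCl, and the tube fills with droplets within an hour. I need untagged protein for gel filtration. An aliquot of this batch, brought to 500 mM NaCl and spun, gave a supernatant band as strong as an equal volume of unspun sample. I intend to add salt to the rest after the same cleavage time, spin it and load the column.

Go ahead with salt. The spin would be risky with proteins such as Edc3 or Pat1, whose condensates form below 1 µM and survive salt, glycerol and modest dilution. Those call for an arginine screen and early addition, since day-old condensates need more to dissolve. Your matching supernatant and unspun bands show that salt already keeps essentially all your Dhh1 in solution. Bring the batch to 500 mM NaCl on the same schedule as the aliquot, spin, and load the supernatant. Run the column at that salt concentration so that droplets do not return.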